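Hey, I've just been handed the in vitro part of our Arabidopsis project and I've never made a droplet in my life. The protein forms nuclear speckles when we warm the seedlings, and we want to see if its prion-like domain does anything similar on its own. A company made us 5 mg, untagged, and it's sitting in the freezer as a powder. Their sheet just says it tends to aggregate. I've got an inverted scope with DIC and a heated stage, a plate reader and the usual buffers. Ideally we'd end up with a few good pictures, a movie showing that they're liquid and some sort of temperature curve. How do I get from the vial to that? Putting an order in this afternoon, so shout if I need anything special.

I'd dissolve it in denaturant, dilute into cold buffer and warm it. Dissolve about 1 mg to 1 mM in fresh, buffered 8 M urea, spin for ten minutes at top speed, check the supernatant's A280 and freeze small aliquots.

Dilute into 20 mM phosphate, pH 7.4, which holds its pH on heating. Try 5, 10 and 20 µM protein at 50, 150 and 300 mM NaCl, matching urea at 160 mM throughout. Seal each in a chamber and watch by DIC while warming to 40 °C. If nothing appears, try more protein in twofold steps, pH 6 to 8, then 5% PEG 8000. Check cold samples too, since many of these domains condense on cooling. If you get clumps, use less protein.

Photograph fresh droplets and film near the glass at 10 frames per second. Pairs fusing and rounding up show they're liquid. If they stay tiny and just stick together, dilute twofold with matching warm buffer and watch for several minutes, going lower if needed. Some sticky domains stall when concentrated and can even look clearer, so choose the movie sample by microscopy, as the cloudiest may not fuse.

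For the curve, choose a condition that starts clear and read 100 µL triplicates at 400 nm in 2 °C steps, then cool to check reversibility. If your reader can't heat, count droplets on the stage.

Order urea, PEG, low-binding tubes, adhesive imaging spacers, half-area clear plates with seals and PEG-coated coverslips, which stop droplets spreading. Add guanidine hydrochloride in case the powder resists urea (use 6 M), plus spin desalting columns to exchange it into urea afterwards.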